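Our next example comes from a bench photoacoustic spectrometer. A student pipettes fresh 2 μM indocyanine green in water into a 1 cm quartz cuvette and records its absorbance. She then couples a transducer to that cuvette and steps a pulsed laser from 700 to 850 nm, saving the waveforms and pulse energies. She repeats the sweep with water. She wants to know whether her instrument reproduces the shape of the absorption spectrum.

Most of you would divide by pulse energy, subtract the blank and overlay the curves, and here you would be right.

When would that mislead you? In narrow PTFE tubing, this dye adsorbs to the wall and seems to aggregate. You then see a ring and a spectrum displaced toward the red, which you might wrongly blame on the instrument. But notice where her sample sits. Both measurements use the same wide quartz cuvette, so there is no PTFE tube and no change of container between them.

So we carry on. At each wavelength, take the amplitude V from where the light enters the liquid, before the beam has been attenuated. Divide by the pulse energy E, and subtract the corresponding water value: S = V_dye/E_dye − V_water/E_water. Scale S and the absorbance to their own maxima and plot them together.

She should expect both to peak near 780 nm, with similar shoulders. If they agree within the scatter of repeated pulses, her instrument passes. If they disagree, checking the wavelength calibration and energy meter is the sensible next move.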